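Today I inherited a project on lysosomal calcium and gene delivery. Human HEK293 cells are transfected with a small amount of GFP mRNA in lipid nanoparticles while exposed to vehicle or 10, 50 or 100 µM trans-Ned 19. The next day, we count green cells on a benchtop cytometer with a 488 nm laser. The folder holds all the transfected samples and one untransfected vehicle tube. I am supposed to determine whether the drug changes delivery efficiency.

One untransfected tube is too few. It shows where negative cells sit without drug, but trans-Ned 19 can add green signal even when no UV laser is running. A boundary drawn from that tube could make drug uptake look like better delivery, particularly with such weak expression.

I will rerun the experiment with a GFP-free partner for each condition. These cells will get particles carrying a nonfluorescent cargo, plus vehicle or 10, 50 or 100 µM drug, with identical timing, rinses and detector gains. Each partner's 99.5th percentile becomes the positivity limit for the GFP-transfected sample at that concentration only. To compare expression levels, I will deduct the partner's median from the sample's median before any log transformation.

I cannot borrow a correction factor, since the observation rests on one lab's work and no general value exists. Overlaying the partners will show whether our machine sees the drug at all. If they coincide, I can share a gate. Any surviving gain deserves confirmation by GFP immunoblot.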